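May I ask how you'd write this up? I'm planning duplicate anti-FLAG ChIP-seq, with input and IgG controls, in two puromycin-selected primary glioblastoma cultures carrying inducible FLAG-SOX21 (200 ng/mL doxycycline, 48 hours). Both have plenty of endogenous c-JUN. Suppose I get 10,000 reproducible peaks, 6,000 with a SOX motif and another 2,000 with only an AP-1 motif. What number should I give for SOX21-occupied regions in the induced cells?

The number turns on whether the 2,000 AP-1-only peaks could arise without SOX21 being there, so it helps to ask what your controls cancel. Input accounts for copy number and shearing bias, and IgG for general sticking to antibodies and beads. Neither shares the FLAG antibody's binding site, so cross-reaction with c-JUN or another DNA-binding protein would survive both comparisons and reproduce in duplicates.

To explain those peaks, though, the antibody would have to recover an AP-1 protein efficiently at thousands of sites while its real target is overexpressed. Abundant c-JUN does not itself imply any affinity for anti-FLAG, and nothing here suggests that it has one. Some off-target peaks are possible, but a fifth of the set is unlikely.

The other concern is that AP-1 sites tend to lie in open, active enhancers, which can come down nonspecifically, and a sparse IgG library may not fully capture that background. This could contribute some weak peaks, and would matter if the AP-1-only group clustered just above threshold or also rose in IgG. But AP-1 motifs are also just what you would expect among real sites. Crosslinking captures SOX21 held through partner proteins or bound to degenerate sequences at accessible enhancers, and both count as occupancy. Having a recognisable motif in 60% of peaks is quite normal for a good transcription factor ChIP.

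I would report about 10,000, without subtracting peaks by motif. You could write: "We identified 10,000 reproducible FLAG-SOX21-occupied regions after 48 hours of induction, of which 60% contained a SOX motif and a further 20% contained an AP-1 motif without a SOX motif." State whether that is the shared or combined set for the two cultures. If you later want to claim that c-JUN recruits SOX21, that would need further evidence, including anti-FLAG ChIP in cells lacking the tagged protein.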